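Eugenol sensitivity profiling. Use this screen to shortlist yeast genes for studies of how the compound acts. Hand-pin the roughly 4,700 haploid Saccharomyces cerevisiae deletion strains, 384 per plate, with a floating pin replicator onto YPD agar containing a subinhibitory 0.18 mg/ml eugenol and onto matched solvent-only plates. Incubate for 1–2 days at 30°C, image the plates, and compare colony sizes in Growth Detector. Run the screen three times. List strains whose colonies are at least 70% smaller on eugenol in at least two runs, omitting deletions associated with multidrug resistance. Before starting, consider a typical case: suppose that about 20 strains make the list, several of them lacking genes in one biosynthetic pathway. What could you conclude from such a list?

The list identifies genes whose loss makes yeast unusually sensitive to eugenol. Several hits in one biosynthetic pathway suggest that cells need that pathway, or its product, to tolerate a dose that otherwise permits growth.

The main thing that could undo this reading is the unevenness of hand pinning, since a poor transfer gives a small colony whatever is in the agar. For that to generate the list, however, the same strains would have to fail on eugenol in at least two runs while growing on the matched solvent plates. As a rough illustration, if 1% of strains falsely passed the 70% cutoff in each run, independent errors would put only one or two of the 4,700 on the final list. Such errors would also be very unlikely to gather in one pathway. A faulty pin could repeat an error, but it would affect the control plates too and produce hits at the same position across plates. Strains that simply grow slowly are judged against their own growth on solvent, and omitting multidrug resistance genes removes many that are sensitive to almost any compound.

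The straightforward reading therefore holds. Treat the roughly 20 strains as a sound shortlist of genes that contribute to eugenol tolerance, and give priority to the shared pathway, because separate deletions pointing to one process are stronger evidence than any single hit. Read this as a functional link. The deleted gene's product is absent from the sensitive strain, so it may normally compensate for whatever eugenol disturbs without being the molecule that eugenol binds. The strict cutoff also favours strong effects, so other members of the pathway may be missing from the list.

Carry the shortlisted strains into dilution spot assays, and begin the mechanistic work by asking how eugenol affects the cell's supply of, or need for, that pathway's product.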